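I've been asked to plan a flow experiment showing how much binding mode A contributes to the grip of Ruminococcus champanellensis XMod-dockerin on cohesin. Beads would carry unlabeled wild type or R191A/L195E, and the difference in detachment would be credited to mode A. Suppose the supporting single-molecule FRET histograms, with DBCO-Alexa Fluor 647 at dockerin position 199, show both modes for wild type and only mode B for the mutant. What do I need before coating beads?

The histograms describe labeled dockerin, but my beads won't carry dye. That label disfavors mode A in this mutant. In dye-free pulling, roughly two thirds of its complexes still bind that way, so similar bead detachment could wrongly suggest that mode A hardly matters.

I'll pull labeled and unlabeled mutant by atomic force microscopy, approximating our flow buffer and contact time, with wild type to confirm detection. High-force ruptures and low-force ruptures after XMod unfolding both count as mode A. Only a variant lacking mode A without dye will go on my knockout beads.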